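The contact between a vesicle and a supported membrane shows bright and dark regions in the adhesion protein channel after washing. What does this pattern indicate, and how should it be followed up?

The pattern most likely shows uneven adhesion. Bright regions are where protein bridges the two membranes and accumulates, while dark regions hold few bridges. Since it follows washing, my first suspect is pockets of trapped liquid. A wash more concentrated than the vesicle interior draws water out into the contact, lifting the membrane and pushing the bonds aside. With strong, lipid-anchored bonds such as biotin-neutravidin, this can happen even if they look immobile after photobleaching, because stretching drives them far harder than diffusion does. The protein channel alone cannot establish that pockets are present, however.

There are two other reasonable explanations. Washing may have removed protein or partly peeled the contact, leaving the remaining bonds clustered, especially with weak or sparse linkers. Alternatively, the supported membrane may have defects, particularly if a bubble passed over it or the chamber briefly drained.

The quickest way to distinguish them is a confocal stack with a different lipid label in each membrane. Vesicle membrane doming over rounded dark spots indicates pockets, which often merge or shrink over minutes. Bright islands between two intact, apparently flat membranes suggest clustered bonds. Fixed holes in the supported membrane's own label indicate damage. Bleach a spot nearby to confirm that the bilayer is fluid, and look for bright specks outside the contact, which suggest aggregated protein that should be spun out of the stock.

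Next time, image the same contacts before, during and after washing. Match the wash to the vesicle interior within about 5 to 10 mOsm, exchange half the volume at a time, and keep the surface submerged and the chamber covered. If the contacts stay uniform, deliberately raise the outside osmolarity by about 50 mOsm with glucose. Reproducing the pattern this way is good evidence for osmotic pockets.

If patches persist with matched washes, try more linker and a longer incubation for sparse bonds, or freshly cleaned glass and fresh liposomes for bilayer defects. Where the stack is ambiguous, reflection interference contrast microscopy will reveal gaps too shallow for confocal imaging.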